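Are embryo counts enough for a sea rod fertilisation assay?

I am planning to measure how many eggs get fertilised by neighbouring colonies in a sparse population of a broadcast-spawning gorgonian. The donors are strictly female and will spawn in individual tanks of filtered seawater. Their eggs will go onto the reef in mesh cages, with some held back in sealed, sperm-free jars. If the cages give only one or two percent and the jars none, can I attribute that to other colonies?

Yes, you can. There is a similar design in which that reading is unsafe, so it is worth seeing why yours is sound.

With the hermaphroditic coral Platygyra daedalea, what goes into the cage is a bundle containing both eggs and sperm. Those bundles can self at a low level even though sealed controls show no fertilisation. When only a percent or two of eggs develop, all of them could be selfed, and it takes genotypes from larvae and adults to measure outcrossing.

Your donors are strictly female and spawn alone. Their eggs never meet self sperm, so there is no selfing for a jar to miss, however low the fertilisation rate. Paternity testing could tell you which male was responsible, but you have not asked that.

Keep the jars as your check on stray sperm during handling, and score plenty of eggs per cage, since embryos will be rare. Calculate the fertilised proportion for each female, apply the usual control correction, and report it as fertilisation by other colonies.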